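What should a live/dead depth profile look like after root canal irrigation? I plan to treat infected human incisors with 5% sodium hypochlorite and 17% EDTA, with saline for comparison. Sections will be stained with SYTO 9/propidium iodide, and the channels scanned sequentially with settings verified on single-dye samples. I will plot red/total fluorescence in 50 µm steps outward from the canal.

Bleed-through is the usual worry, but your verified sequential scans cover it. Think instead about how much porous solid lies in each field. Wherever a dilute substance bathes a large surface, some can stick and later be counted as the real thing. People loading RNA into vesicles on beads overestimate their cargo because the beads themselves keep RNA through washing.

Your equivalent of the beads is dentin, which probably holds dye once eroded. Expect strong red near the canal, declining outward, but reading all of it as death could flatter your irrigant.

Hypochlorite, especially with EDTA, can produce that very profile with no bacteria present. Support for this is mainly qualitative, so measure its size yourself. Saline roots cannot tell you, since they escape the damage. Omit hypochlorite during preparation, run uninfected roots through the full irrigation, and image matching depths and root levels identically. Score bacteria inside tubules, rejecting red between or around them. If uninfected roots still appear to contain dead cells, call the profile confounded and turn to culture.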